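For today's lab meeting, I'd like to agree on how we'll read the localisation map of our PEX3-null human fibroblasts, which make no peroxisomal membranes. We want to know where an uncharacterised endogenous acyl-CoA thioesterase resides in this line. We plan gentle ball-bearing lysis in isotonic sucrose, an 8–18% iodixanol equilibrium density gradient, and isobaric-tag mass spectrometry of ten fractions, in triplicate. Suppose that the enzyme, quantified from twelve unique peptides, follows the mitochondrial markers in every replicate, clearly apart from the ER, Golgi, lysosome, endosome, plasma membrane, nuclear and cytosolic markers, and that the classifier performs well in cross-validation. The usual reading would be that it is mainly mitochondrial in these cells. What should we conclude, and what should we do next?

Following mitochondrial markers establishes location only if no other plausible carrier shares their profile. For an acyl-CoA thioesterase, the natural rival is the peroxisome, since this family is known to have members in both organelles and peroxisomes are missing from the marker list. In ordinary fibroblasts, overlap towards the dense end of the gradient would matter, although reports are mixed on how far the two organelles overlap in iodixanol. These cells, however, make no peroxisomal membranes, so neither peroxisomes nor membrane ghosts are available to carry the enzyme.

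A stranded peroxisomal matrix enzyme would usually remain cytosolic or be degraded, yet this protein is well detected and clearly separate from cytosolic markers. An aggregate is another candidate. The gradient spans roughly 1.07 to 1.12 grams per millilitre, whereas protein aggregates generally band above 1.2 in iodixanol. At equilibrium they should pass to the bottom, making a repeated match to the mitochondrial profile unlikely.

Ten fractions give limited resolution, and isobaric tagging compresses ratios. Both effects would blur compartments together, but the alternatives are stated to be clearly resolved. Twelve unique peptides make confusion with a paralogue or interference in one spectrum an implausible explanation, and three concordant replicates argue against a fractionation accident. Adsorption after lysis is conceivable, but would require most of a diluted soluble enzyme to bind selectively to mitochondria during gentle isotonic handling. Nothing here suggests that.

Could the mutation itself have redirected the protein? Some peroxisomal membrane proteins are known to reach mitochondria when peroxisomes are absent. That would limit extrapolation to normal fibroblasts, but the question concerns this line, where a redirected protein would still be mitochondrial. Likewise, a minor pool of perhaps a tenth could go unnoticed elsewhere, which the word "mainly" already allows.

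The meeting can therefore adopt the usual reading with good confidence: given this result, the thioesterase is mainly mitochondrial in these PEX3-null fibroblasts. The mapping should proceed as designed and, if the profiles come out as supposed, the assignment should be reported in those terms without further experiments.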